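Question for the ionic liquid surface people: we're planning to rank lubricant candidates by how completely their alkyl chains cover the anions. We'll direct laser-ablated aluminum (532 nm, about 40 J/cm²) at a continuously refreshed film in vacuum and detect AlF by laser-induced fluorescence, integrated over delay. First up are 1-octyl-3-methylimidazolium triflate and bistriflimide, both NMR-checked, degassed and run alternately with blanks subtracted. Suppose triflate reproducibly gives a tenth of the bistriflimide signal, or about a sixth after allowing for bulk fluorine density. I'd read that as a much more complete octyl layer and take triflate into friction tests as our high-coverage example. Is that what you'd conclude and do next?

A sixfold deficit after correcting for fluorine density is substantial. Alternating runs and subtracting blanks make drift and background unlikely causes, while NMR, degassing and continuous refreshment argue against contamination. The harder issue is what controls the AlF yield.

Reactive-atom scattering measures exposure when the probe reacts only at the outermost surface and the target group has similar reactivity in every liquid. Oxygen atoms of controlled, modest energy abstracting hydrogen from similar alkyl chains approximate those conditions. Does ablated aluminum?

At 40 J/cm², the source is a plasma likely to contain fast neutrals and ions with energies of tens to hundreds of electronvolts. Such projectiles can penetrate a layer as thin as an octyl chain and fragment anions beneath it. Some AlF could therefore come from fully covered anions.

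The target changes too. Both anions carry CF3 groups, but they differ in charge distribution and fragmentation pathways, and their oxygens compete for aluminum. Triflate could divert more aluminum into oxygen-bound products or release fluorine less readily. Dividing by bulk fluorine density corrects neither effect, and integrating over delay cannot recover AlF that never formed.

Might triflate really be better covered? Yes, a smaller anion plausibly permits tighter chain packing. But different chemistry could produce the same low signal, and friction tests would not separate the explanations, since changing the anion also changes viscosity and tribochemistry.

I would hold off on calling triflate the high-coverage example and first run the 1-ethyl-3-methylimidazolium salts of both anions under identical conditions. Ethyl groups cannot form a substantial overlayer, so each gives a reference for its own anion. If the density-corrected octyl-to-ethyl signal ratio is much smaller for triflate, that supports stronger screening, and I would take it into friction tests on that basis. If the ratios are similar, the sixfold gap mainly reflects anion identity, and I would not use AlF yield to rank coverage across different anions.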